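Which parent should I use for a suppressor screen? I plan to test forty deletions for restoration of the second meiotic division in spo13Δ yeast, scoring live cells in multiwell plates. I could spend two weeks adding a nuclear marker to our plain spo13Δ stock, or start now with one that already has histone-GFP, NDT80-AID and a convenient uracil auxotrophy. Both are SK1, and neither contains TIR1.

Best answer: Most people would ask about leaky TIR1-driven degradation, but you have no TIR1.

What remains is that one parent would pass an engineered regulator to every strain in the screen. Merely extending a protein can make it scarcer, and a mutant may be sensitive to a loss that normal cells tolerate. The screen then starts from a different phenotype than intended.

With tagged Ndt80, about half of spo13Δ cells already divide twice. Irrelevant deletions would look like hits against the textbook phenotype, and even those that beat the parent might work only alongside the tag.

Take the two weeks. The degron alone reduces Ndt80 around tenfold, with no auxin or TIR1, and strongly suppresses spo13Δ although otherwise normal cells look nearly unaffected. Its presence in all forty strains won't make it drop out of the comparison. If you later move hits into the tagged stock, measure Ndt80 at matched stages with an antibody to the protein, and score single and double mutants in both backgrounds. Call a deletion a suppressor in its own right only if it rescues without the tag.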